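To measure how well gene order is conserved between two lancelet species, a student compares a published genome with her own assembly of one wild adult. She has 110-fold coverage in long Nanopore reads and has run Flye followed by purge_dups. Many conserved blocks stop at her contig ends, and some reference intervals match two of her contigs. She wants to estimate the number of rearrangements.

Double matches in a wild lancelet suggest separately assembled alleles, which also break contigs and truncate blocks.

**Why not purge again?** Purging removes copies but cannot reconstruct the missing gene adjacencies.

**What should she do?** She should map reads to the unpurged assembly, remove those assigned to flagged allelic contigs, and assemble anew, repeating with updated depth cutoffs until none are flagged.

**Which assembly should she analyze?** She should take whichever round best reconciles contiguity with low BUSCO duplication while preserving completeness. Evidence is limited, so she should confirm that it beats her current assembly.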